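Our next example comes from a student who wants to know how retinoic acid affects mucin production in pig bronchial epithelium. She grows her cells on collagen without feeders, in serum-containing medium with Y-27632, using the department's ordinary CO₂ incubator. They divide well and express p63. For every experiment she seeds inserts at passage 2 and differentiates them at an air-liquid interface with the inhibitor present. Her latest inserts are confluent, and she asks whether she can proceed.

Yes, she can. You may remember that these cells, after roughly thirty passages in ambient oxygen, look healthy yet almost always fall apart during differentiation. For that kind of work, we expand at 2% oxygen and then differentiate in ambient oxygen with Y-27632. But look at her passage number. At passage 2, with the inhibitor present, expansion oxygen makes little difference to whether the layer holds. She should keep her ordinary incubator, remove the apical medium, follow resistance as usual, and compare mucin staining across her retinoic acid treatments.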